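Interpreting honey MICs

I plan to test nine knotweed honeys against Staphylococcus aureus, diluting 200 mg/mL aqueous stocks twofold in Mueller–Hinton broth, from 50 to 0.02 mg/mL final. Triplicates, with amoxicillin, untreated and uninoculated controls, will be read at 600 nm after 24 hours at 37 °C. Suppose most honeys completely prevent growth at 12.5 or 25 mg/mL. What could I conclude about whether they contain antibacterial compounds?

Absorbance at 600 nm responds mainly to light scattered by cells, so a clear well shows that growth was prevented without identifying why. Honey colour could add background, but that would tend to hide inhibition, and it should be small at these dilutions.

Sugar could imitate an antibacterial compound through osmotic stress. However, 12.5–25 mg/mL is only 1.25–2.5% honey, supplying roughly 55–110 mM sugar and leaving water activity almost unchanged. Staphylococcus aureus grows in 10% sodium chloride, about thirty times the larger osmotic load. Honey's acidity is also an unlikely explanation, since a few milliequivalents per hundred grams becomes roughly one per litre or less in these wells, too little to bring broth near an inhibitory pH. If the honeys were merely mildly acidic syrup, every dilution should grow.

With the controls behaving normally, the result would therefore support the conclusion that most of these honeys contain or generate antibacterial substances, with MICs of 12.5–25 mg/mL against this strain. It would not identify those substances or demonstrate killing. Hydrogen peroxide, generated when honey is diluted, is a likely contributor, and repeating the assay with catalase would test its share.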